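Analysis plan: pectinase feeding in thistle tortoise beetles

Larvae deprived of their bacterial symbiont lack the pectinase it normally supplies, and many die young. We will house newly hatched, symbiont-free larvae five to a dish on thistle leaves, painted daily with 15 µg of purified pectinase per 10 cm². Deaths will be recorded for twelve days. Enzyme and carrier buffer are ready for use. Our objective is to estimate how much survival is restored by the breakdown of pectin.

A quick comparison of enzyme with buffer would credit pectin breakdown with any survival gained simply by eating the enzyme. These larvae struggle to reach the protein inside leaf cells, so protein on the surface can matter even when it is a tiny share of the total. We therefore expect partial rescue by inactive enzyme.

**Groups.** Dishes will be randomized to vehicle, active pectinase, boiled pectinase or serum albumin, with all proteins at equal mass. A fifth group will receive galacturonic acid to test whether the breakdown product is nourishing. All will share one wetting agent.

**Assumptions.** Pending a pilot, we assume 30% survival with vehicle and 80% with active enzyme, and place both protein controls midway, at 55%.

**Numbers.** For 80% power at two-sided α = 0.05, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival proportions compared. The more demanding gap, 30% versus 55%, requires 58 larvae. Shared housing multiplies this by 1 + (m−1)ρ. With m = 5 larvae per dish and an assumed within-dish correlation of ρ = 0.1, we need 17 dishes per group. Controls at 45% or 65% would require two to three times as many, so the pilot will settle the final number.

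**Activity checks.** We will verify that boiling abolishes activity and that untreated enzyme works in the wetting agent and in the gut after feeding.

**Analysis.** We will fit a Cox model with standard errors clustered by dish. The primary contrast, active versus boiled enzyme, estimates the catalytic benefit. Albumin versus vehicle estimates the protein benefit. If boiled enzyme outperforms albumin, we will test for residual activity and contaminants.

**Interpretation.** Partial rescue by protein, with none by galacturonic acid, would suggest that pectinase helps by releasing cell contents. Evidence for this mechanism is narrow and indirect, and confirming it would require measuring uptake.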